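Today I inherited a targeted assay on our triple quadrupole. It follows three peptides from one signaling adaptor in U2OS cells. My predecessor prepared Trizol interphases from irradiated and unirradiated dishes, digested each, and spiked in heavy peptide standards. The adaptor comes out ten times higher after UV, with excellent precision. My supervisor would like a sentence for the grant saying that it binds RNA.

Those standards went in after extraction, so they only help me measure what each interphase caught. An interphase rich in crosslinked complexes also catches more free adaptor, which could produce this increase without any binding. The grant can say "UV-enriched candidate."

I need the isotope label in the cells themselves. I'll mix irradiated heavy cells equally with unirradiated light ones, extract them together to equalize background, and monitor both forms without the spikes. I'll also immunoblot matched, unproteolyzed aliquots with and without RNase. I'll write "binds" only if RNase shifts adaptor back to its normal mass.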